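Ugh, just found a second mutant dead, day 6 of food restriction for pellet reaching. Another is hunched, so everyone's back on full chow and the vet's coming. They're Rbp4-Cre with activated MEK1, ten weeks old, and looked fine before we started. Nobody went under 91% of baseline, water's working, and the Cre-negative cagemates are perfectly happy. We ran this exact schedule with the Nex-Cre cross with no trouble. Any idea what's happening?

My best bet is the liver. Rbp4-Cre recombines there as well as in layer V, so these mutants develop enlarged livers, which your Nex-Cre cross is spared. They can sicken and die on ordinary mild restriction, and 91% of baseline is no guarantee, especially as a big liver could hide wasting. Exactly what kills them isn't established, but hypoglycemia is a treatable possibility.

Ask the vet to check the hunched mouse's glucose immediately, alongside other mutants and cagemates. A reading below about 60 mg/dL would support this, though a normal one after refeeding won't exclude it. Meanwhile, provide warmth and moist chow on the floor, with dextrose or euthanasia as the vet advises. Refrigerate the carcass, don't freeze it, and request a necropsy today covering liver, pancreas and gut, including the liver-to-body weight ratio.

Seizures are next on my list, since cortical MAPK activation can cause them, though the healthy Nex cross argues against that. Overnight video is the quickest check, bearing in mind that low glucose also causes seizures. The other possibility is that cagemates are winning the shared ration, but the weights make that less likely.

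To confirm peripheral recombination, run PCR for the recombined allele on those organs, with mutant cortex as a positive control and Cre-negative tissue as a negative. An existing Rbp4-Cre reporter cross would also show it. If any mouse is euthanized, save plasma for insulin and liver chemistry, plus fixed and frozen organs for histology and phospho-ERK.

Keep this line off chronic restriction, and report the deaths to your animal care committee. Once the vet clears them, you can try reaching again. Offer sucrose pellets in the home cage for a week, then remove chow for only 2 to 4 hours before one daily 5-minute session, kept short so motivation lasts. Feed freely otherwise and treat controls identically. Pilot two hours first, check body condition daily, and stop at any sign of illness.

The irregular ladder needs no restriction and could keep the study moving, though any sluggishness there or in the open field could be systemic. Delivering Cre by AAV to cortex, or retrogradely from the cord, in mice carrying only the MEK1 allele would avoid the liver problem.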